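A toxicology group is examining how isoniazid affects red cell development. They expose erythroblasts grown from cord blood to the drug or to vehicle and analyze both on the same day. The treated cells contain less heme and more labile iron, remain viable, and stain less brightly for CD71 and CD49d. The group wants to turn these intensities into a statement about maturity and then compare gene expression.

Write each marker's signal as its normal value at a given stage plus a treatment effect:

CD71 = f(stage) + a

CD49d = g(stage) + b

Both functions decline with maturation. In unperturbed cells, a and b are zero, so dimmer means later. Isoniazid, however, interferes with the vitamin B6 cofactor of ALAS2, disturbing heme synthesis and iron use. Two equations now contain three unknowns. If a and b are sufficiently negative, younger cells look older on both markers. Their agreement confirms nothing, and replication preserves the offsets.

Stage must therefore come from another measurement. Score blinded May-Grünwald-Giemsa cytospins by nuclear condensation and cell size, since color depends on hemoglobin. Let those proportions set the direction.

Morphology is also imperfect, so bypass ALAS2 with 1 mM 5-aminolevulinic acid and restage. More heme, more mature forms and fewer ring sideroblasts on Prussian blue support a heme-dependent defect.

Sorting on these markers would inherit the offsets. For expression comparisons, harvest vehicle cells early enough to look no more mature than treated cells.

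Evidence for such offsets is narrow and supplies no correction factor, so the slides must show whether they occur with this drug.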